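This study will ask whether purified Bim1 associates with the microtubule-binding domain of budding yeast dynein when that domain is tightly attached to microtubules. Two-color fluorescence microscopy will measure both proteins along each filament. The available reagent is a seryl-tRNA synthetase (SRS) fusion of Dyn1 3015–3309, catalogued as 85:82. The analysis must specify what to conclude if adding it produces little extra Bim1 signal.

The starting residue, 3015, identifies this reagent as the weak 89:82 stalk register, since 85:82 begins at 3019. Compared with Dyn1 3097–3220 grafted onto SRS's own coiled coil, it has about ninefold lower microtubule affinity and recruits less She1 even at equal occupancy. A low signal with it will not count as evidence against binding.

The primary reagent will therefore be the graft, joined directly between 23 outgoing and 29 return helix residues of SRS, with the globular body preserved. Any work requiring the native stalk will use 3019–3309, cross-linked through K3077C/A3250C and kept free of reductant.

The graft's advantage with She1 may not extend to Bim1, so both fusions will be titrated side by side at one Bim1 concentration. Recruitment will be compared at equal amounts of microtubule-bound fusion, on taxol-stabilized microtubules confirmed not to bind Bim1 alone. If Bim1 needs tubulin's tails, fresh subtilisin (1–2 mg/ml, 60–75 minutes, 37 °C) will be used to remove them.

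Conclusions will rest on the graft, with 3015–3309 reported as the weak-binding comparator.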